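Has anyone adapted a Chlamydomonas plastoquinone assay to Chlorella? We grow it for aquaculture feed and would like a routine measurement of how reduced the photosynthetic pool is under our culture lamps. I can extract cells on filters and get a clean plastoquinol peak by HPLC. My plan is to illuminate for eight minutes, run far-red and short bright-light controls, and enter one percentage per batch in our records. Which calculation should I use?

**Best answer:** Record the reduced fraction of total plastoquinone as your main number. A percentage scaled between your controls assumes that the short bright exposure marks the maximum. In Chlamydomonas it need not: that exposure reduces around half the total, yet a few minutes of moderate light can reduce around two-thirds. Exchange with stored plastoquinone is the probable explanation, though it is only inferred. Chlorella may behave differently, so test it as follows.

1. Start with the Chlamydomonas loading of 10–15 million cells per glass-fiber filter. Illuminate on the filter and grind under the same light in dry-ice-cold ethyl acetate. Check that extraction is complete for your alga.
2. Make the oxidized control with ten minutes of far-red light above 700 nm at 50 µmol photons m⁻² s⁻¹. See whether 20 µM DCMU gives the same answer.
3. Make the reduced control with 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, with and without 5 µM DBMIB added a minute before. A match suggests that you saturated the quickly responding pool. It sets no ceiling for an eight-minute sample.
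4. Divide each extract and treat one portion with 5 mM NaBH₄. The ratio of untreated to treated plastoquinol is F. Log it with the control values, F_ox and F_red, and the lamp spectrum, intensity and exposure time.
5. In a separate column, enter 100 × (F − F_ox)/(F_red − F_ox), carrying through the errors from replicate controls. Never trim or delete values over 100%. They indicate reduction beyond the calibrated pool, and even lower values may include a contribution from stores.
6. Sample from 30 seconds to beyond eight minutes, also measuring total plastoquinone per cell. This shows whether F climbs past F_red and whether synthesis might contribute.

Cross-check the oxidized and reduced controls with two hours of darkness under aeration and anoxia, respectively. Fluorescence qL is unsuitable for validation because it can remain high while plastoquinone is strongly reduced. Compare batches at equal exposure times, and recalibrate for each strain and culture condition.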